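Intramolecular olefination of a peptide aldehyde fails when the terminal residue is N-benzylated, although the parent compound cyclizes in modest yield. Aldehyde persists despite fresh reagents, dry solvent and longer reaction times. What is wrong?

Most likely the N-benzyl group is in the wrong place. On the residue bearing the aldehyde it can stop closure altogether, probably by crowding the reacting centre, though it may also favour an amide rotamer that holds the ends apart. Surviving aldehyde and a parent that cyclizes both suggest a substrate problem.

Assuming this is a Horner–Wadsworth–Emmons closure, two small experiments should separate the possibilities:

- Add excess triethyl phosphonoacetate to the precursor under your usual conditions. If the aldehyde still survives, it is probably too hindered, and the benzyl group needs to move.
- Add excess benzaldehyde to another portion. If no olefin forms, the phosphonate is hindered or isn't being deprotonated. Confirm that it is intact by phosphorus NMR, then try LiCl with DBU in acetonitrile.

If both ends react with external partners, conformation is the likely barrier. Try 40 to 60 °C at about 1 mM to speed rotamer exchange, watching for epimerization next to the aldehyde, especially with DBU.

I'd give that one attempt, then move the substituent to an amide remote from the aldehyde. Use 2,4-dimethoxybenzyl (Dmb) if it is only temporary, since a plain amide benzyl survives TFA. For a 12-membered, syringolin-type lactam, put it on the lysine ε-nitrogen by reductive amination before phosphonoacetylation. For other rings the best site is less certain, so compare with the parent on a small scale.

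If the target needs the benzyl where it is, make the alkene intermolecularly and close the ring by lactamization at an unhindered amide.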